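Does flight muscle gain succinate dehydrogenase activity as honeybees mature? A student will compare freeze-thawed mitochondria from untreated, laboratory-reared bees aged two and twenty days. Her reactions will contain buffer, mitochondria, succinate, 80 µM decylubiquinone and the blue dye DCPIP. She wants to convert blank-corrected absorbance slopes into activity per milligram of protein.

Each succinate oxidized supplies two electrons, which pass through quinone to bleach one DCPIP molecule. By Beer's law, dye concentration falls at the absorbance loss per minute divided by the extinction coefficient ε and path length l. Therefore, specific activity = slope magnitude × reaction volume/(ε × l × protein mass).

Added decylubiquinone becomes a concern when rates are used to judge an inhibitor, since it changes bixafen's apparent potency in thawed honeybee mitochondria. Her comparison involves no inhibitor, so the quinone simply carries electrons. She should keep it and calculate activities as planned.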